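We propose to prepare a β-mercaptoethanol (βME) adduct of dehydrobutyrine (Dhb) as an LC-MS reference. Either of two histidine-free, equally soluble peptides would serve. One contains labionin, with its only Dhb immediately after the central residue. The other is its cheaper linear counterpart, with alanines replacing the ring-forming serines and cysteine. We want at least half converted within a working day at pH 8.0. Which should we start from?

The choice depends on ranking the same functional group in a ring and in a flexible chain. It is natural to rank by ease of access, but a ring also changes bond angles, and a group already bent toward its product can react faster in spite of crowding.

Judged by access, the linear peptide wins, since its Dhb has no quaternary carbon next door. That ranking is likely to be backwards. You could spend the day making no detectable reference, and then wrongly conclude that the threonine had never been dehydrated.

Linear Dhb is a poor thiol acceptor, whereas labionin formation can strongly activate Dhb at the position you describe. Distortion is the probable explanation, though it is unproven and the rates come from a single scaffold. I recommend the labionin peptide. First verify its ring by lack of iodoacetamide labelling, suppressed internal fragmentation, and LC-MS of a derivatised hydrolysate. Then incubate about 10 µM peptide with 10 mM βME in 20 mM Tris, pH 8.0, at 37 °C. Plan on roughly a third converting in one hour and 70% or more in five. Measure the +78.01 Da species at both times, and collect a single, steadily growing adduct without treating its abundance as evidence of residual dehydroalanine.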